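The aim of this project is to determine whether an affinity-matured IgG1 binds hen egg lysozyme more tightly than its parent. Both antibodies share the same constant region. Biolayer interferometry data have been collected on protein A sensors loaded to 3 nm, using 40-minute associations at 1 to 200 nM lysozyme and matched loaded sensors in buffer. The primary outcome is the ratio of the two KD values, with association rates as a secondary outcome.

The ratio will be accepted only after comparison with covalent immobilization. Some antibodies detach from protein A faster when occupied, a loss that buffer subtraction cannot remove. Lysozyme is small relative to IgG, so slight detachment could counterbalance binding and create an early plateau despite a drift-free reference.

Release screen. Parent and variant will be tested separately, since a shared constant region does not ensure shared behavior. Identically loaded sensors will spend up to two hours in 200 nM lysozyme, a control protein, or buffer. An antibody of different specificity will also receive lysozyme.

Interpretation. We will score release from unprocessed traces when the downward slope exceeds the buffer sensor's exclusively in the cognate pairing. Falling beneath the reference will strengthen that call but is not required.

Confirmation. Both antibodies will be coupled to amine-reactive sensors and titrated again. Capture results will be retained only where curve shapes and constants agree between surfaces.

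Reporting. If either antibody shows release or disagreement, both outcomes will be calculated entirely from covalent data, so that unequal shedding is not mistaken for improved binding.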